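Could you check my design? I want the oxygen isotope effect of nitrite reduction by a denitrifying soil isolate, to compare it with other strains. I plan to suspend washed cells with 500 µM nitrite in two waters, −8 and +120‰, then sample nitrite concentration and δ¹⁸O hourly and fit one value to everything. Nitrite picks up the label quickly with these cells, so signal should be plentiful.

That quick labelling suggests rapid oxygen exchange with water. Any exchange your model misses can distort the fitted reduction effect, increasingly so with heavier label. Fitting two extremes together would bury that bias in your answer.

Add +25 and +55‰ waters, run triplicates, and divide each cell batch among all four levels. Fit exchange and reduction bottle by bottle, then graph both against water δ¹⁸O. Combine bottles only if neither trends. Otherwise, report the spread as model uncertainty, tentatively preferring unlabelled estimates. Evidence for such drift is limited, so this graph is your check for this isolate.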